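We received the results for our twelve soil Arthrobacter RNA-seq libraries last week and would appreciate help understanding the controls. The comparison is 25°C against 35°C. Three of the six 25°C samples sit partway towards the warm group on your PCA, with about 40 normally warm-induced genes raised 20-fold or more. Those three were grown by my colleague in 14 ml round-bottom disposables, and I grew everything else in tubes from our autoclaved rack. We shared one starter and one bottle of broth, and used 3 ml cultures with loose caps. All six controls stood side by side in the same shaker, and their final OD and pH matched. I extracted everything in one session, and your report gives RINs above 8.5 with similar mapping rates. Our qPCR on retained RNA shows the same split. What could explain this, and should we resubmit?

The best explanation is the culture tubes, through either the plastic surface or a leaching additive. In the related Rhodococcus equi, some plastic tubes switch on the warm-induced gene vapA in cool cultures, apparently through their surface, but whether Arthrobacter responds similarly needs testing. Different aeration due to tube shape comes second, since caps were loose and OD and pH matched. Tube type is also confounded with the person, so compare how you each harvested. The qPCR and quality metrics argue against a sequencing problem.

Please hold off resubmitting until one person has grown triplicates at 25°C in disposables, in glass, and in glass containing broth first shaken overnight in disposables. Use a glass-grown starter and your colleague's tube lot, since lots can differ. Test three or four affected genes by qPCR. Induction by the pre-exposed broth indicates a leachate, whereas induction only in disposables suggests surface contact or aeration. If neither induces them, repeat with your colleague handling half the cultures.

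Check whether your rack tubes are glass or plastic, and include clean glass at 35°C. If they are plastic or have cap liners, run them alongside at both temperatures, since part of the apparent temperature response could come from the vessel.

Meanwhile, your own three controls against the six warm samples give a usable comparison. Analyse the other three as a separate group and report why. Resubmit only if you need more power or the warm response changes in clean glass, in which case regrow both temperatures together in identical glass vessels.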